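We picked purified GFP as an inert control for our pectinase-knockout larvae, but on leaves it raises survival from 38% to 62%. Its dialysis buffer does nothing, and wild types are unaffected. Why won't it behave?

My best bet is that the GFP is being eaten as food. Larvae without pectinase struggle to open plant cells and reach the protein inside, so even a tiny dose of digestible protein on the leaf surface could help them while doing nothing for well-fed wild types. GFP is catalytically inert, but it is still a source of amino acids.

The next possibility is something that came through the purification. If you made it in E. coli, the prep can carry host proteins and cell wall fragments that are retained in dialysis and so are absent from your buffer control. More seriously, if it shared a column or concentrator with your pectinase, it may carry active enzyme. Fresh resin and a size exclusion step should deal with most of this. Less likely, the protein changes how the solution wets the leaf or encourages feeding, which would show up as more leaf area eaten.

I'd separate these in one experiment, giving knockouts buffer, GFP, boiled GFP, BSA at the same mass, and an equivalent amount of casein hydrolysate. If everything but buffer rescues, it's nutrition. If only unboiled GFP works, suspect a contaminating enzyme. If both GFP samples work but BSA and hydrolysate don't, suspect a heat-stable contaminant. Use several independent dishes per treatment, split clutches across them, and photograph the leaves to measure feeding. Meanwhile, spot concentrated GFP on a polygalacturonic acid plate overnight and stain with ruthenium red, alongside a pectinase dilution series, to check for carryover.

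If it is nutrition, swapping to another protein won't help. The best control is then a catalytically dead version of your pectinase at the same dose, with heat-inactivated enzyme as the quicker fallback once you've confirmed it is inactive. Both are food too, so expect survival between buffer and active enzyme, and size your groups for those smaller gaps. Keep mass-matched GFP or BSA alongside, since its gain over buffer estimates the protein benefit, while active versus inactive enzyme estimates the catalytic benefit. It's also worth titrating enzyme and control down together in threefold steps, because catalytic rescue should persist at doses too small to matter as food. Recheck any earlier pectinase rescue against the inactive enzyme, since part of it may have been nutritional too.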